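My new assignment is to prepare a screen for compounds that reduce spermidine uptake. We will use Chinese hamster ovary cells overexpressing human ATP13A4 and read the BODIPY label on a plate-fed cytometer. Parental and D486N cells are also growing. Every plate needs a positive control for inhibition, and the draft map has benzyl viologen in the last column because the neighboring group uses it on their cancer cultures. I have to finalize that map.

Their success tells me little about my cells. Benzyl viologen can suppress a line's native uptake and still leave ATP13A4 overexpressers of another line fully bright. My positive control could then match vehicle, making every plate appear to fail.

I will pencil in methylglyoxal bis(guanylhydrazone), MGBG, which competes with polyamines for uptake. The evidence in overexpressers is narrow, so my first plate will try both compounds on all three hamster lines.

Using heat-inactivated serum and omitting aminoguanidine, I will give MGBG at 10 µM for half an hour, load with 1 µM probe for two hours, wash and acquire. After background correction, I will subtract D486N from wild-type fluorescence under each condition. Dividing the treated difference by the vehicle difference gives the fraction of transport remaining.

If MGBG lowers that fraction reproducibly and these sensitized cells stay viable, it gets the last column. I will not define its signal as complete inhibition or call it ATP13A4-specific. The mutant wells will mark where the added pump contributes nothing.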